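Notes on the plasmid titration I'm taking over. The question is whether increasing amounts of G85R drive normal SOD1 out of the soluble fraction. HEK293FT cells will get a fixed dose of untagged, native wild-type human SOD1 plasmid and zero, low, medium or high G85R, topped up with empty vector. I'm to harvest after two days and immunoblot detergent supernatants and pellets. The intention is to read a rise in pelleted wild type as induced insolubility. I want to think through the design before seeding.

The partner here is native wild type, with its dimer interface intact. That decides how I can read the pellet. Had I been given F50E/G51E, I would expect it to become about as insoluble as A4V by 48 hours of overexpression with no G85R present, however soluble its fluorescent fusion looked. I would then need to qualify the construct and find separate evidence of association before saying it was recruited. Wild type barely pellets alone in these cells, so the planned reading is sound, and the zero-G85R wells give me the comparison I need.

First, I'll seed all wells at the same density and make up the four DNA mixtures, holding both wild-type plasmid and total DNA constant. The whole series will be repeated in three independent transfections.

Second, I'll harvest at 48 hours and extract every sample with the same detergent, volume and spin. I'll save the supernatants and wash the pellets carefully, since a little carried-over soluble protein could swamp a faint pellet band.

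Third, I'll load recorded proportions of both fractions on a gel that separates the two proteins. G85R runs faster than wild type on SDS gels, so I can measure the wild-type band without adding a tag. I'll keep the signal within the detector's linear range.

Fourth, I'll correct for the proportions loaded and divide wild-type pellet signal by wild-type supernatant signal. Each G85R dose gets compared with the zero dose from the same transfection, and I'll plot all three repeats.

The question is whether wild type loses solubility, and this fractionation measures that directly. I'll seed the cells as planned, and if the ratio climbs consistently with G85R, I'll write it up as induced insolubility.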